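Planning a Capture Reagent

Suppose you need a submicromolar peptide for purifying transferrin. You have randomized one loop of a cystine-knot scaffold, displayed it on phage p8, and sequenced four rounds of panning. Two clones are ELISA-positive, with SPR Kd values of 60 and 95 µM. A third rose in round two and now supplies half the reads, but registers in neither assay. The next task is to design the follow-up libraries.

Design libraries for both the 60 µM binder and the abundant clone. Multivalent panning can enrich binding that neither assay detects, and starting affinity need not predict improvement. Because such rescues are thinly documented and fast growth remains possible, challenge the clone with a confirmed peptide; inhibition suggests overlapping sites. Also substitute each non-cysteine position singly with NNK, pan the pool twice with and without target, and sequence. Abandon the clone if target changes nothing. Otherwise, fix its original loop and fully randomize each untouched loop separately on p8. Transfer only improved descendants to monovalent p3, which can lose weak binders.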